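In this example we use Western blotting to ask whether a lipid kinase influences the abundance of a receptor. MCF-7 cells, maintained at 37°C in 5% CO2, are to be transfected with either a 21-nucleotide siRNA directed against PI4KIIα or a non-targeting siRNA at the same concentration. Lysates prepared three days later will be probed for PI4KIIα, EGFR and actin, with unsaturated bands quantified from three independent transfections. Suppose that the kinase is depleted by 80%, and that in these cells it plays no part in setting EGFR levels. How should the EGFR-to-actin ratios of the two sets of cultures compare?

The ratios should be about the same. If the non-targeting control is set to 1, the knockdown cultures should also lie near 1, within the ordinary scatter of three transfections, while their PI4KIIα signal falls to about 0.2.

Because the kinase plays no part in setting EGFR levels, depleting it leaves the balance of receptor synthesis and degradation unchanged. Both sets of cells experience the same transfection procedure and siRNA concentration, actin corrects for loading, and unsaturated bands keep the comparison quantitative.

Could the siRNA alter EGFR by silencing a partly matching transcript? Such effects occur, but they are usually modest, and this particular sequence would have to suppress EGFR or one of its regulators strongly enough to show on a blot. Nothing here suggests that it does, so the possibility does not change the prediction. A 21-nucleotide duplex is also too short to provoke the general shutdown of translation caused by long double-stranded RNA.

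The blot should therefore show a much fainter PI4KIIα band, with matching EGFR and actin bands across the two conditions.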